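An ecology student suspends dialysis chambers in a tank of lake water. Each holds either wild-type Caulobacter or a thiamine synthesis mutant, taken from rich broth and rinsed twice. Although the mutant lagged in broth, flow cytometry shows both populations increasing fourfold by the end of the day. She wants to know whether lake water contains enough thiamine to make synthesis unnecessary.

Question 1. Why does equal growth leave her question open?

Rinsing does not remove the cofactor inside cells, where it works repeatedly. A starting content Q permits roughly log2(Q/Qmin) doublings, with Qmin being the least a cell needs in lake water. Her two doublings require only a fourfold surplus. The lag in broth is no proof of empty stores, because requirements change with surroundings.

Question 2. How should she set up the next run?

She should titrate thiamine in defined medium and pick a level that lowers the mutant's final density while leaving cells viable. She then raises both strains at that level and at a generous one, places each in plain and thiamine-supplemented lake water using separate tanks, and counts over more generations.

Question 3. What would the outcomes mean?

If the thiamine-limited mutant alone falls behind and supplementation restores it, stored cofactor probably explained her first result. Failed rescue suggests injury, poor delivery, or a role for a pathway intermediate. Sustained, unsupplemented growth matching wild type would justify investigating the lake as a source.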